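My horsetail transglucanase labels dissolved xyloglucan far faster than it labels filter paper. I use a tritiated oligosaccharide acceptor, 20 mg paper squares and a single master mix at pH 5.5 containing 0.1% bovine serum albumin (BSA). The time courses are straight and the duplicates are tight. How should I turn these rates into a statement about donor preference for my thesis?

First titrate BSA on both donors at 0, 0.1, 0.5, 1, 3, 5 and 10%, using 20 µl per square. Your mix may suppress paper activity, probably through enzyme sticking to fibres. Around 3% can relieve this while barely affecting xyloglucan, although evidence beyond one enzyme is lacking.

At each level, also incubate enzyme on paper overnight, humid and without acceptor. Elute for six hours, assay on xyloglucan and divide by a matched paper-free control. Rising recovery supports sticking.

Report the ratio and BSA concentration where paper activity first levels off.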